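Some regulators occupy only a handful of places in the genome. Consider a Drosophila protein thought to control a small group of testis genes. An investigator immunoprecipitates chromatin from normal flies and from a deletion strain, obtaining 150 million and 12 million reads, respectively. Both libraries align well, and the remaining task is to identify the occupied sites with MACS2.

Draw five random ChIP subsets of about 15 million reads before deduplication, and call each against the deletion control at q = 0.05. At such unequal depths, MACS2's scaling is no substitute for sampling, and the entire library may reveal only half as many peaks. Because support for this is limited, call the entire library for comparison.

To assess completeness, repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is fragment length. Peaks consistently passing a pairwise irreproducible discovery rate of 0.01 should match the default subset calls. Otherwise, try other depths.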